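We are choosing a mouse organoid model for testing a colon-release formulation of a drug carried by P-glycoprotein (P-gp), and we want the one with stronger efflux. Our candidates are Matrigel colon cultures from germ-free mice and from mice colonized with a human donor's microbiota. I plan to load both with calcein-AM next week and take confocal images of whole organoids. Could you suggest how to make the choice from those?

Most people would pick the dimmer culture as the better pumper. That would steer you toward germ-free organoids, since those from colonized mice look brighter. Yet colonized colon tissue has more P-gp, especially apically. Brightness can't rank your candidates, because it also reflects loading and esterase cleavage, and the usual apical-in organoid pumps into its own lumen.

Why are the colonized ones brighter? Faster hydrolysis is one possibility, as colonization raises carboxylesterase 2 transcripts in colon tissue. Size, dye access or truly lower efflux could also account for it. You needn't resolve that to decide against choosing by brightness.

When you image, compare the gap with and without a saturating dose of a selective P-gp inhibitor, keeping settings identical. Any gap left under inhibition involves something besides P-gp.

For the choice itself, a starting point to adapt is to grow each candidate as a monolayer and measure rhodamine 123 transport with and without the inhibitor. This substrate needs no activation. Treat the efflux ranking as unknown for now, and keep both models until you have transport data.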